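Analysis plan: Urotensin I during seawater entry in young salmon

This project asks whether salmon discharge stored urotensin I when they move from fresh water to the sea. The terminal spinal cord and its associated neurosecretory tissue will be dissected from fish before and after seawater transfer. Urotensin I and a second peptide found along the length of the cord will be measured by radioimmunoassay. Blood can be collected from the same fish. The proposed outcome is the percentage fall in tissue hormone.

The outcome depends above all on recovering the urophysis, the small swelling at the tail end of the cord where the hormone is stored. It can remain against the last vertebrae when the cord is lifted. Such a sample loses much of its urotensin I but keeps nearly all of a peptide spread along the cord, which looks just like selective release. In crab pericardial organs, the equivalent mistake can pass for about 95% depletion of ecdysis-triggering hormone. Its size in these fish is unknown and must be measured.

First, we will map both peptides in double-immunolabeled whole mounts. The second peptide will qualify as a recovery control only if it is concentrated in the same places as urotensin I.

Second, every preparation will be examined for an attached, untorn urophysis before it enters extraction buffer. Incomplete specimens will be dropped without reference to assay values. We will state how many were dropped at each stage and express content per complete preparation.

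Third, using freshwater fish only, we will compare whole preparations with others from which we have snipped the urophysis. If this creates a decline like the one after transfer, unexamined samples cannot support depletion.

Fourth, we will compute 1 − (mean content after / mean content before) from verified preparations collected closely around transfer. Others will be reserved for staining, to see whether the nerve endings are still there but have emptied.

Fifth, we will look for a rise in plasma hormone over a closely spaced time course. HPLC co-elution with synthetic urotensin I will guard against titers inflated by nonspecific material.

Sixth, we will multiply peak concentration by plasma volume, taking 1 nM as 1 pmol/ml, and ask whether intact stores could provide that amount. This omits clearance and cannot reveal what share was released.

Wherever an intact urophysis cannot be confirmed, the report will contain recovered amounts and a statement that differing tissue loss could explain them, with no percentage for depletion or release.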